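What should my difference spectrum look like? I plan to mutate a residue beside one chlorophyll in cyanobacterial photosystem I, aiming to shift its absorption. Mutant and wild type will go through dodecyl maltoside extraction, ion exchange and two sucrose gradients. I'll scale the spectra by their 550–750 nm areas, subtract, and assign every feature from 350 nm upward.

Best answer: Unequal concentration is the usual objection, and your scaling handles it.

Look instead at the assumption that whatever remains after purification belongs to the complex. Mild separations leave hangers-on, which inflate the apparent contents. In biofilm chambers, slow flow leaves settled bacteria that get counted as attached until a faster flush clears them.

Here, alongside any paired positive and negative chlorophyll lobes, you may see a carotenoid shape at 350–520 nm. It will point down if the wild type retains more loose carotenoid, and up if the mutant does. You could wrongly blame your residue.

Two gradients don't guarantee equal carryover, so save those spectra and run both samples through a third, using 10–30% sucrose without harsher detergent. Collect the same band and subtract again. Loose pigment's signal should fade while the red difference stays put. Repeat if it only shrinks, and reserve integral-pigment assignments for features that last.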